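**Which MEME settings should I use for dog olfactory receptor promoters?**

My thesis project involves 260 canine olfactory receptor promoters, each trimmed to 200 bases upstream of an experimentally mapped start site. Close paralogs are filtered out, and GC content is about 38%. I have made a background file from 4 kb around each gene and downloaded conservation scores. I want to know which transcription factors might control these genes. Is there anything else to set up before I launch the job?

**Best answer**

Yes, make a second background file from all dog promoters and launch the same job with each file. Your current one describes AT-rich DNA, in which short AT-rich motifs are expected everywhere. Homeodomain sites, which matter in olfactory receptor promoters, can be real and conserved yet too weakly enriched to surface against it.

Take the union of the two outputs, plus anything Weeder finds. Don't require agreement between runs, since that would throw away the very motifs you were trying to rescue.

Anything seen only with the all-promoter file could just reflect base composition, so put the whole list through three checks, with correction for multiple motifs:

- Shuffle the promoters 10,000 times, retaining dinucleotide counts. Your p-value is the share of shuffles with at least the real number of sites.
- Ask whether your 200 bases hold more sites than the next 200 upstream (one-sided binomial, probability 0.5).
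- Ask whether sites have higher conservation scores than the remaining promoter bases (one-sided rank-sum).

Favor motifs that clear all three, but inspect position plots too, because a broad window can miss a sharp peak.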